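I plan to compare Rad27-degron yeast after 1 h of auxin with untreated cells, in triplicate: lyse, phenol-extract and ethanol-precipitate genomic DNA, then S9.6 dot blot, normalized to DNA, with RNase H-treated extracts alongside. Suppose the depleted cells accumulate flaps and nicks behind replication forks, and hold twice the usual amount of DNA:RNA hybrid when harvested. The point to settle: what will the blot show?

Let's follow the hybrids from the cell to the membrane. We start with twice as much in the depleted cells, so losing the same fraction from both samples would leave the ratio intact. What matters is whether the flaps and nicks make the two preparations behave differently.

Could nicks let hybrids escape? A nick releases the negative supercoiling that helps stabilise an R-loop. But lysis, deproteinisation and shearing relax chromosomal DNA in both samples anyway, and RNA paired with an otherwise uncovered DNA strand needs no supercoiling. Very short hybrids could be lost, but to erase the difference we would have to lose nearly all the extra material while keeping the baseline. Nothing in a cool, non-denaturing extraction makes that the likely outcome.

Could the flaps instead capture RNA during extraction and exaggerate the difference? They would need enough exposed sequence and a complementary RNA. Most flaps are short, they make up a tiny fraction of the DNA, and we have no deliberate melting and annealing step. S9.6 also has little affinity for the DNA flaps or nicks themselves, so we should expect little added signal.

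Then we have RNA carried through the preparation, since S9.6 can bind double-stranded RNA. That would add background and compress the raw ratio. For illustration, a background equal to the control's hybrid signal would turn two against one into three against two. Our RNase H-treated samples measure that background, so we can subtract it.

We should therefore see stronger S9.6 dots after auxin, with roughly twice the RNase H-sensitive signal per unit DNA, provided we read them in the linear range. RNase H should remove the excess and bring both samples down to a similar residual level. The flaps and nicks are unlikely to change that result.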